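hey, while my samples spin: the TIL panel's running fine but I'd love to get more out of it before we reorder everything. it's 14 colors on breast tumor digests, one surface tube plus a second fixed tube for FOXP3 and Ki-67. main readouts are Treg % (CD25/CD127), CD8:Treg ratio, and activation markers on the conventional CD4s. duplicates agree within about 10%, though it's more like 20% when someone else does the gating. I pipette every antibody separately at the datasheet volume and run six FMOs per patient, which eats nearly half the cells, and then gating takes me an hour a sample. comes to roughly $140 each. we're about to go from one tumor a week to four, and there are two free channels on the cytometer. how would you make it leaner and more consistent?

I'd start by titrating the antibodies and cutting the FMOs, since those save the most money and cells.

- Run five or six twofold dilutions on spare digest, and choose the lowest amount that keeps good separation. Many antibodies work at a quarter to half of the datasheet volume.
- Keep FMOs only for hard boundaries, usually CD25 and one or two activation markers. Run the full set on spare or pooled digest when lots or settings change.
- Make one cocktail per staining day, with Brilliant Stain Buffer if you use multiple polymer dyes. Validate storage before moving to weekly batches.
- Use a shared gating template with example plots and written rules, since gating is doubling your variability. Batch the analysis and have one person review it.
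- Report CD25+CD127+ cells separately from Tregs and CD25-negative conventional CD4s. In breast tumors they can resemble activated Tregs, so counting them as conventional may inflate your activation readouts. Their identity isn't settled, so compare their FOXP3 with both other gates.
- Keep instrument settings consistent with beads, and include an aliquot of one frozen PBMC batch weekly to catch drift.

I'd use the two free channels for FOXP3 and Ki-67, if the fluorophores suit them, and merge everything into one fixed tube. That saves cells and verifies your CD25/CD127 gate directly. Use a fixable viability dye and stain surface markers first. Keep a separate tube if you need live sorting or fixation spoils a key marker.

Before placing the big order, run old and new versions side by side on three to five tumors, aiming for agreement within your current 10%.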